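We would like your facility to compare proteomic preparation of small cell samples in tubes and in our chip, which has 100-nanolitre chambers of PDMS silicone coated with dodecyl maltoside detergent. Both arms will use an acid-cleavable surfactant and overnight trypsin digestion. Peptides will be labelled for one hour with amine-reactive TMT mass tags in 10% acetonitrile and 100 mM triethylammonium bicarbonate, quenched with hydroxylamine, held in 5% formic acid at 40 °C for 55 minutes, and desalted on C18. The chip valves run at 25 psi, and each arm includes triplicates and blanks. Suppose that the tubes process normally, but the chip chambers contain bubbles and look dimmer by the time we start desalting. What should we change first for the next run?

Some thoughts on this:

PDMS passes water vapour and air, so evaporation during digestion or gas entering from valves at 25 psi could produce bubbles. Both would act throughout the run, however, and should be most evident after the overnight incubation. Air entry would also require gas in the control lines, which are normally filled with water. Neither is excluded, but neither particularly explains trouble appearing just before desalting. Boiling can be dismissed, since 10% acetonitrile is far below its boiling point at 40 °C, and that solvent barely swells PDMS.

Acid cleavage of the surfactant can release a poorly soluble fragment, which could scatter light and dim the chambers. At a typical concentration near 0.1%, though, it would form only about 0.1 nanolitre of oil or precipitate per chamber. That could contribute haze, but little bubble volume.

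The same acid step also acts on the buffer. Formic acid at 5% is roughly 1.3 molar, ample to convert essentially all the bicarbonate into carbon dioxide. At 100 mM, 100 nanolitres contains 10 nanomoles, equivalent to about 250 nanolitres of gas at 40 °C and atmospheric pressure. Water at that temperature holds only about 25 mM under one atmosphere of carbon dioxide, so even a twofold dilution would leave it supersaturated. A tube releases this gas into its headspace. A chamber may also shed it, through its gas-permeable walls, so whether it forms bubbles depends on mixing and escape rates that have not been given. Since the chambers also look dimmer, could some reagent be harmless in a tube yet unsuitable for silicone?

No calculation from this protocol would identify such a reagent. It has been found experimentally that a hydroxylamine quench followed by formic acid can leave bubbles and darkened channels. Using Tris to consume the spare TMT tends to prevent both, even with the same buffer and acid, which argues against bicarbonate as the main cause. The mechanism remains unproven, and the support is limited to visual observation.

Replace the hydroxylamine first. In both arms, add 200 mM Tris at pH 8 to about 50 mM final and shake for a full hour, because mixing on a chip is slow. I am moderately confident in this remedy. Try it in a cell-free chip, and if bubbles persist, omit the quencher and the buffer in turn to locate their source.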